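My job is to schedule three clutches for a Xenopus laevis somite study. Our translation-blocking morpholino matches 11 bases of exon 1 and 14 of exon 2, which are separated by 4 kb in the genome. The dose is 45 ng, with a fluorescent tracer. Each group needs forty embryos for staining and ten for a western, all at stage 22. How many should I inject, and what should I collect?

Before counting, I notice that this target exists in two pieces before it exists in one. A reagent built for the joined form may still grip a piece and prevent the joining, probably by crowding the enzymes responsible.

Here that would lower the protein through faulty splicing. With every embryo fixed or lysed for protein, I'd report blocked translation and have nothing left to test it with.

Sparse evidence shows that a junction morpholino can cause intron retention through about 12 paired bases, and targets inside internal exons can cause skipping. I'll therefore inject sixty per group, controls included, plus spares, and freeze ten from each clutch for RNA. RT-PCR across exons 1 to 3 should reveal any skipping, while the 4 kb intron needs an intronic primer. I'll count a retention band only if it's DNase-resistant, dependent on reverse transcriptase, enriched over controls and confirmed by sequencing.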